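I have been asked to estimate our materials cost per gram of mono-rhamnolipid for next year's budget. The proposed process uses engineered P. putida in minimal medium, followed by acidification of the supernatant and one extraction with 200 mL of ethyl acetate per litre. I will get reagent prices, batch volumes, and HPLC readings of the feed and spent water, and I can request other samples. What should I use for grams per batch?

I need the grams we can collect. The spent water will be almost empty, but something like a third to three quarters of the product won't be in the clear solvent, so costing by difference would make it look too cheap. I'll request pH 3, which gives the least interphase between the layers but still loses product, and have that interphase saved. Recovery will be the solvent's HPLC concentration times its measured volume, over the starting mass. I'll divide batch cost by the grams measured in the solvent.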